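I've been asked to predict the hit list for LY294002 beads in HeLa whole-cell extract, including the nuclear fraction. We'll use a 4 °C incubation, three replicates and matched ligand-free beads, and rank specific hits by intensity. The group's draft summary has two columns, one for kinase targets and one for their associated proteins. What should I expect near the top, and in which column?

Sticky matrix proteins could crowd the ranking, but the ligand-free beads will identify those.

What bothers me is that the columns leave no room for a target outside the intended enzyme class. A ligand can settle into an unrelated fold, and the protein it catches is then easily explained away through some published interaction.

With this compound I should expect BRD2, BRD3 and BRD4 high on the list, possibly above the PI3Ks. They bind it through their bromodomains at around 1 µM, only a few times more weakly than the intended targets. Our summary would demote them to associated proteins, especially if CDK9 turned up to account for BRD4. Nor is this peculiar to one scaffold: VI16743 and other quite different kinase ligands enrich the same three, probably by the same route.

I'll add a column for putative direct non-kinase binders and enter all three there, without requiring an obvious acetyl-lysine mimic or the absence of CDK9. Direct binding is well supported for LY294002, but to confirm it in our extract I'll request separate dose series of a BET bromodomain inhibitor and MgATP. The first should remove the trio, and the second should leave it while displacing kinases.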